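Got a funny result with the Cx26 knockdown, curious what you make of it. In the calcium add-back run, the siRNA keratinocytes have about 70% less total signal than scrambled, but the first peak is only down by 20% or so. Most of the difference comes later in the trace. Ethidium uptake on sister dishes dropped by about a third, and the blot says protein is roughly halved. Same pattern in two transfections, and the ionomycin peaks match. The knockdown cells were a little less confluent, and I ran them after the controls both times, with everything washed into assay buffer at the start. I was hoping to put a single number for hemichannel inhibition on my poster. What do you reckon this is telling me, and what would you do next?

My read is that you have a real but partial knockdown effect, and that the 70% is probably inflated by run order. In keratinocytes, the first peak probably reflects influx through hemichannels, while most of the area comes from a delayed wave, possibly release from stores. Too little calcium beforehand can abolish that wave and leave the peak. If your assay buffer is low in calcium, a longer wait might do the same, though that needs testing. The knockdown cells sat longer both times, so repeating the pattern doesn't separate siRNA from waiting time. Matching ionomycin peaks argue against an indicator problem, but don't show that the cells were in the same state.

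Lower confluence is the next suspect, since it changes coupling and keratinocyte calcium handling. The late loss could also be real biology: less influx may trigger a much smaller wave, and hemichannels release ATP, which can sustain the signal through purinergic receptors. Even then, the integral would be measuring amplification as well as channel activity.

Here's what I'd do next:

1. Check the existing traces for a decline in late signal with time in buffer, within each group. Use background-subtracted ΔF/F0 from cell-covered regions, so that lower coverage doesn't count as inhibition, and compare initial slopes too.
2. Repeat with the groups interleaved, washing each dish into buffer at a fixed interval before recording. Start with 15 minutes in 60 µM calcium, and confirm that scrambled dishes show both peak and wave. Seed the knockdown cells slightly more densely to match confluence, and aim for three independent transfections.
3. Include one scrambled dish left waiting in your original buffer as long as the knockdowns did. If its late signal collapses, you have the explanation, and this is the quickest test if you only have an afternoon.
4. If the late difference survives, confirm it with a second siRNA and try apyrase at around 5–10 U/mL. A control trace that becomes more like the knockdown would support ATP amplification.

For the poster, I'd use ethidium, as it's the closest measure of hemichannel activity, provided those dishes had matched timing and were measured per cell. You could write, "Cx26 knockdown reduced ethidium uptake by about a third, with protein roughly halved (two transfections)." Show the calcium traces as preliminary, with peak and late signal reported separately.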